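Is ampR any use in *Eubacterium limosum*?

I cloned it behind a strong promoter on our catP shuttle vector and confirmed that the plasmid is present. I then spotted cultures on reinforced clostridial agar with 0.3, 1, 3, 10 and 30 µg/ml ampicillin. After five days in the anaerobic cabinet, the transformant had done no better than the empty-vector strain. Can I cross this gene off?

Best answer: Try carbenicillin first. In this organism, ampR can select on carbenicillin plates, and protect against a little ampicillin in broth, despite failing on ampicillin plates. Compare both strains at 5, 10, 15, 20, 25 and 35 µg/ml carbenicillin. Expect a window around 15–25, which your spacing would skip and the customary 50–100 would overshoot. That estimate is based on one strain, so check fresh transformants at 20–25 against a no-DNA control and confirm the plasmid. Titrate both drugs in broth too. Meanwhile, record only that ampicillin on agar failed.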